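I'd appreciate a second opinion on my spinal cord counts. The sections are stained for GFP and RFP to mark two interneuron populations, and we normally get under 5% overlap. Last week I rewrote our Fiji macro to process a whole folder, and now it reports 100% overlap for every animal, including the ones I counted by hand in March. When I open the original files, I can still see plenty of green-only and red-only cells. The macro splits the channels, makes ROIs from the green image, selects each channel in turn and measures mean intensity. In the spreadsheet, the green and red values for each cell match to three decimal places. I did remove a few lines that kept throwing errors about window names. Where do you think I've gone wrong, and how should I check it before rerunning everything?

Your macro is almost certainly measuring the same channel twice. Real green and red intensities wouldn't match to three decimals, and since the ROIs come from green cells, measuring green again makes every cell double positive. The deleted lines were probably selectWindow calls, which failed because the names change with each file. Without them, Fiji measures whichever image is active. Less likely, both selections point to one window, or the output writes one variable into both columns.

I'd fix and check it in this order:

1. Open one original, draw an ROI around a green-only cell and measure both channels by hand. Compare with the macro's values for that cell, which should be close to your green reading in both columns.
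2. Restore the selection with names built from each file. Put title = getTitle(); before splitting, then use selectWindow("C1-" + title); and the equivalent for C2, checking your channel order. Alternatively, measure on the unsplit image with Stack.setChannel(), making sure the ROIs aren't tied to the green channel.
3. Print getTitle() before each measurement, or the channel number if unsplit. If the right channels are selected but the values still match, inspect the lines that read and write the results.
4. Make ROIs on a duplicate so that you measure original pixels. Between files, close all images, reset the ROI Manager and clear Results.
5. Run a folder of two or three March images containing green-only, red-only and, ideally, double-positive cells. Save ROI overlays and compare them with your hand counts, cell by cell. Plotting red against green should no longer give a perfect diagonal.

Green ROIs only tell you what fraction of green cells are red. If you also want red-only counts, segment the red channel too, and use the same denominator as in March.

Once the test agrees, rerun everything into a fresh folder, with a warning added for identical columns.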